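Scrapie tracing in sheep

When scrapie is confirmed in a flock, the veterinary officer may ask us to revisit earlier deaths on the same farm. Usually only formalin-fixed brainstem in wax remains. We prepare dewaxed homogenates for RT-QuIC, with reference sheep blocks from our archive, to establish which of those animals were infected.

1. Change to a new blade before trimming each block and again before collecting sections, to limit prion transfer.
2. Cut suspicious samples again just as cleanly. Repeating wells may resolve random reactivity, whereas carry-over can reappear.
3. Distrust heavy loads (10⁻² to 10⁻³ tissue). They generally amplify without inhibition, but so can negatives in some laboratories.
4. Having ruled out carry-over, select one calling dilution that best divides infected sheep from dozens of matched uninfected ones. Start at 10⁻⁴ (10% homogenate, 1:1,000), but titrate, because this figure is borrowed from human brain.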